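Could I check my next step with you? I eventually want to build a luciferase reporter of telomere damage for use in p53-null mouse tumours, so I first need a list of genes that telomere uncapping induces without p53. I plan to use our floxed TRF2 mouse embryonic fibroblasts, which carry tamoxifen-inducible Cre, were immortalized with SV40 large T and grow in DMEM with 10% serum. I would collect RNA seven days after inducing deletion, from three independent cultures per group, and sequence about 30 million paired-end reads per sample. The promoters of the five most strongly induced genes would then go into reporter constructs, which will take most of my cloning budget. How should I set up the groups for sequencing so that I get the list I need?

The natural comparison is your floxed cells with and without tamoxifen, counting on large T to remove p53 from the picture. That would give you a convincing list, but would it be a list of genes induced without p53?

Large T binds and inhibits p53, yet the protein remains present and is actually stabilized. Inhibition sufficient for immortalization need not be complete during a week of strong damage signalling from uncapped telomeres. Any residual activity is unmeasured in your line, and it matters because p53 targets can be so strongly inducible that they could reach your top five. Those promoters might work nicely in these fibroblasts and then stay silent in p53-null tumours. Filtering out known targets would miss indirect ones, so deleting p53 is the safer remedy, and it is cheap beside your cloning.

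Cre and tamoxifen could also mislead you, since Cre can damage DNA away from its intended sites. A vehicle control cannot separate that from uncapping, so you need cells that activate Cre without losing TRF2.

The other concerns weigh less. Three cultures and 30 million reads are adequate for finding large inductions, and serum is the same across groups. By day seven you will see consequences of chromosome fusion as well as uncapping, but that is reasonable for a reporter of sustained telomere damage. Large T also inhibits the Rb family, but it does so in every group.

I would therefore knock out Trp53 by CRISPR in both your floxed line and a matched inducible-Cre line that retains TRF2, using pools and confirming loss of p53 protein. Sequence each with vehicle and with 4-hydroxytamoxifen at day seven, which makes 2 lines × 2 treatments × 3 cultures, or 12 libraries. Rank genes by how much more they are induced in the floxed line than in the Cre control, and take your five promoters from that ranking.

I expect much of the response to survive p53 deletion, probably including inflammatory genes. I cannot say whether residual p53 would have distorted your original top five, but I am confident this design will give you candidates that do not require it.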